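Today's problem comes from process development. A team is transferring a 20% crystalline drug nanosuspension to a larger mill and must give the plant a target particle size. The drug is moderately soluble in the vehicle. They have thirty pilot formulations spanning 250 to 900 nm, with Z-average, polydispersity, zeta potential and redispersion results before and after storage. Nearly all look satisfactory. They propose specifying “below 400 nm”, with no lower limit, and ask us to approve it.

Before we sign, ask what “satisfactory” means. Light scattering reports on the nanoparticles that dominate a diluted sample. A few long needles can sit at the bottom of the bottle without troubling it. Zeta potential and redispersion tell us about clumping and caking. Nobody has yet looked for crystal growth.

And this specification could encourage it. Smaller particles are more soluble, so they dissolve and feed bigger crystals, particularly in a warm warehouse. The team may need a minimum size.

Here is how they find out. They take fresh, redispersed, undiluted samples to an optical microscope, at 200× and 500×. They photograph a fixed number of fields, keep the slides from drying, and score needles longer than 2 µm as present or absent. Batches already positive are initial failures and leave the storage analysis. The others spend ten days sealed at room temperature and at 40 °C, and are scored again. Sizing continues alongside, in drug-saturated diluent filtered at 0.1 µm. Any needles mean rejection, however good the size looks. That is the step that changes the decision.

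Now, given enough passes and failures, we fit ln[p/(1−p)] = a + bd, where p is the probability of needles and d is initial diameter. Fit the fresh, room-temperature and warm results separately. A negative b says finer is riskier. The midpoint is −a/b, which you report with its uncertainty. Please don't make it the target, because half the batches there are expected to fail.

Choose the target among needle-free batches, and confirm it with independent preparations in the final vehicle. If everything fails, try gentler milling and more steric polymer.

Finally, the evidence here is slim, and size is entangled with how hard you mill. So check material from the new mill under the microscope too. The curve only flags risk, and ten clean days do not establish shelf life.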